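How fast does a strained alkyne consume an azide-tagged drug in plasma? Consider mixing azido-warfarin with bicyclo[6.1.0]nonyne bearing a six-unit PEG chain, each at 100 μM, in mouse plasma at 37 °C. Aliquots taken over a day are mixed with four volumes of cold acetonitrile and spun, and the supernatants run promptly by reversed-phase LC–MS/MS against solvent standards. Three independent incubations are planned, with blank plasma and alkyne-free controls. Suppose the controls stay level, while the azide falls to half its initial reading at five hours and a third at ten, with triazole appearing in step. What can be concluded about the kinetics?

Let's follow one azido-warfarin molecule. In plasma it probably spends most of its time on albumin, hopping on and off far faster than it reacts. Binding may shield it or bring it closer to the alkyne, so we are measuring an average over bound and free states. That limits transfer to buffer, but suits a question about plasma.

Could it be reduced, or its partner be taken by thiols? Level controls and matching triazole formation argue against azide side reactions, and substantial alkyne loss would make the decay stall earlier than it does.

Then acetonitrile releases our molecule, still reactive, into the supernatant. Could it click while waiting? Fivefold dilution alone stretches the initial half-life to roughly a day, and cold slows it further, so a prompt run adds little. Readings relative to time zero also cancel any steady recovery loss or ion suppression.

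We can therefore read the curve directly. Reciprocal concentration goes from one to two to three times its starting value, as expected for equal reactants, whereas first-order decay would leave a quarter at ten hours. The data support second-order kinetics with an apparent plasma rate constant of 1/(100 μM × 18,000 s), or about 0.56 M⁻¹ s⁻¹. The five-hour half-life applies only at these starting concentrations.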